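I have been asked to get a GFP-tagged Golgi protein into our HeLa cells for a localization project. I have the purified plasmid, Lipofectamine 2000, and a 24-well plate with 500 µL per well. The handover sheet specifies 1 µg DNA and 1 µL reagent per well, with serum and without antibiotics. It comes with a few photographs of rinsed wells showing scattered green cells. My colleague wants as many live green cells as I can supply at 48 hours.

If I scored those photographs, I would count only the survivors. Lipofection can kill half or more of a sensitive culture, often through caspase-dependent apoptosis, and gentle medium does not block caspases.

I will therefore add the pan-caspase inhibitor Q-VD-OPh 20 minutes before the complexes and leave it in for all 48 hours, including in any fresh medium. Each well needs 1 µL of 50 mM stock in DMSO, giving 100 µM and 0.2% solvent. This can raise both survival and the proportion of green cells.

The evidence is narrow and the best dose is unknown, so I will run triplicates at 10, 30 and 100 µM beside matched DMSO and untransfected wells. I will pool floating and attached cells, measure dye exclusion and GFP, and multiply total cells by the viable fraction by the green fraction among viable cells. I will keep the lowest dose that gives the full benefit.

Before starting, I must confirm that the project concerns nothing caspase-dependent. I should also warn my colleague that rescued cells may remain stressed.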